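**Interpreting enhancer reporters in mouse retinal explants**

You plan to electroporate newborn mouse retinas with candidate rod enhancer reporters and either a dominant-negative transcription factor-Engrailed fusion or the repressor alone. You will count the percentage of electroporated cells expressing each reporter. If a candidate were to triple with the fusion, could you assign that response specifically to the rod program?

That comparison alone cannot show specificity. In embryonic chick retina, Onecut1-Engrailed raises several enhancers, including an unrelated one, about 2- to 4-fold, while enhancerless reporters stay silent. This isn't established in mouse, but extra reporters are cheap.

Run two or three enhancers from different unrelated cell types beside your candidates, under both effectors. Use the same backbone and ensure countable signal. For each, divide the fusion's mean percentage by the repressor's. If all references stay flat, use the ordinary comparison. If they rise as much as your candidate, do not call its response rod-specific.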